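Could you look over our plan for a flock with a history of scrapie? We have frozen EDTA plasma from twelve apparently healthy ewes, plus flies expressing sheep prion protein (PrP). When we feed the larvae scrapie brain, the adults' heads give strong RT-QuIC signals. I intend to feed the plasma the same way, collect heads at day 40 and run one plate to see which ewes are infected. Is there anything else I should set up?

Yes. Keep the flies alive and judge the plasma by climbing and survival. Infected brain causes both neurological decline and RT-QuIC seeding in PrP flies, but infected blood can cause the decline with no detectable seeding. Your plate could be blank even if every ewe were infected.

1. Assign each sample to PrP flies and to non-PrP flies with the same driver, which will expose ordinary toxicity.
2. Include buffer, uninfected plasma and plasma from a confirmed scrapie case, matching EDTA and freezing history. Plasma spiked with brain would only show that you can detect brain prions.
3. Dilute plasma 1:100 in buffered saline and add 250 microlitres to food holding third-instar larvae. Transfer emerging adults to clean food at 25 °C.
4. For each treatment, repeatedly test three vials of 15 age-matched, mated females. Tap them down and, after a fixed interval, count those in fixed top and bottom zones. Calculate (N + top − bottom)/(2N), where N is all flies, and fit one slope against age per vial.
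5. Count deaths three times weekly and compare with uninfected plasma by log-rank test.
6. Call a ewe presumptively positive if her plasma produces significantly faster decline than uninfected plasma in PrP flies only. Earlier death strengthens the call, and negative heads cannot cancel it. No effect in either line means not detected. Repeat if controls fail, climbing and survival conflict, or both lines suffer.
7. For corroboration, feed head homogenate from exposed 40-day-old flies to new PrP larvae. The defect should transfer from PrP flies but not from non-PrP flies, which controls for leftover plasma.

The evidence rests on few donors, and no cutoff is validated. Fix your minimum slope difference and follow-up period with known infected and uninfected sheep, then check them on a separate blinded panel. Confirm positives independently in the ewes' own samples, since the toxicity has not been formally proved to be prions.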